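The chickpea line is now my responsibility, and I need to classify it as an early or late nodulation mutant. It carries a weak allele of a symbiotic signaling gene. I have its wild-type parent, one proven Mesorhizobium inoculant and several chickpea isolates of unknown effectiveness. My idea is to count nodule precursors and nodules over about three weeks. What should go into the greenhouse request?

The natural first move is to use only the proven inoculant. But in Medicago truncatula, the weak mutant nsp2-3 begins nodulating late with Sinorhizobium meliloti 1021 and without visible delay with S. medicae WSM419, though still with other defects. Its wild type runs to the same timetable with both. Should chickpea do likewise, my classification would depend on the bacterium.

I'll request double the plants and give both genotypes two effective strains separately. I'll compare stages and counts within each strain at days 4, 10 and 18 after inoculation, continuing if development is slow. Lacking a second proven strain, I'll first try the isolate giving the parent the greatest shoot dry weight under low nitrogen.

Our technician asks, "How much can you trust that pick, and what if it doesn't work?"

It is only a starting choice, since good growth doesn't guarantee that an isolate will expose a timing difference. If it nodulates the parent poorly, I'll take the next candidate. If both strains work and agree, I'll classify the line for those two. If they disagree, I'll report both outcomes as strain-dependent.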